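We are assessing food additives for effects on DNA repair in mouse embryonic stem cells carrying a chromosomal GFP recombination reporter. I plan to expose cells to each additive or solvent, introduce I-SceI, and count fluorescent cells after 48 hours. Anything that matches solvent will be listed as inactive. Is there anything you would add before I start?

Give every additive and the solvent a matching 48-hour exposure without I-SceI, and examine those wells first. A chemical that creates fluorescence by itself can offset reduced repair and be wrongly listed as inactive. Whether additives do this in your cells needs measuring. Keep your planned comparison wherever background is steady. Wherever it increases appreciably against the nuclease-driven signal, withhold the label and retest using non-replicating reporter plasmids cut before transfection. Divide their marker-normalized signal by that of intact plasmids under the same exposure, then compare with solvent as indirect evidence about chromosomal repair.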